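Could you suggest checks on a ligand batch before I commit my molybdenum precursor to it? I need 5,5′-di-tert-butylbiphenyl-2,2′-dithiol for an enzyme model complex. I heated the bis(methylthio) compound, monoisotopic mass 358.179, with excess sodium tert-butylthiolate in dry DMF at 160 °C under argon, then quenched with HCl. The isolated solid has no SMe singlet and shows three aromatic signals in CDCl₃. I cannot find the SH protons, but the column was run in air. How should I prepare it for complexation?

The usual approach is to blame air, call the solid the cyclic disulfide, and reduce it just before adding the metal. That assumes both sulfurs are still there. Under your conditions, a 2,2′-bis(methylthio)biaryl can expel one sulfur and close to a dibenzothiophene, which also has equivalent halves and no SMe or SH signals. Make that your leading candidate, and hold back the molybdenum.

First, count the sulfurs by high-resolution mass spectrometry with soft ionization. The dithiol lies 28.031 below your starting mass, at 330.148. The disulfide lies 30.047 below, at 328.132, and the dibenzothiophene lies 62.019 below, at 296.160. These are neutral masses, so allow for the ion you observe. If the lightest species could be a fragment, obtain a sulfur analysis. This step matters most, because no reductant can restore a missing atom.

Second, while you wait, find the aromatic signal with only a small coupling, up to about 2 Hz. It belongs to the protons ortho to the biaryl bond. Ring closure holds them in the bay of a flat ring system, downfield of their position in a twisted dithiol or disulfide. Use alkyl-substituted compounds for comparison, since substituents also move this signal.

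Third, treat a small portion with borohydride. A disulfide should give a thiol that can be reoxidized, whereas the dibenzothiophene should be unchanged.

Fourth, if you find one sulfur and need firm proof, compare your spectra with those of 2,8-di-tert-butyldibenzothiophene made from a preformed dibenzothiophene ring.

If the ring has closed, this batch cannot supply your dithiolate ligand. Try shorter or cooler reactions on small portions, and check the sulfur count each time. Evidence for the closure is narrow, and its scope and temperature threshold are unknown, so let those measurements choose your conditions.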